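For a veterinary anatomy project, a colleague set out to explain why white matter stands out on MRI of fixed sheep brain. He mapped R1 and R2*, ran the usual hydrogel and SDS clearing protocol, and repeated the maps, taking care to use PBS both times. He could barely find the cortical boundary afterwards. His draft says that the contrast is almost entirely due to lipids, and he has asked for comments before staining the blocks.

The conclusion is premature, because using the same buffer does not give the same water content. Clearing can enlarge a block to around three times its volume, and some expansion persists in PBS. That weakens contrast from everything left behind.

He should postpone staining and soak the blocks in 47.5% 2,2′-thiodiethanol (TDE) until their volumes and rates settle. After confirming that grey and white matter are near their original sizes, he should map them again beside a vial of the solution. The boundary may partly reappear, although no lipid has been put back.

For each rate, the revised draft should give 1 − C(after)/C(baseline), with C defined as white minus grey, in both PBS and TDE. Neither figure measures lipids alone. TDE affects relaxation and adds signal, so he should examine the vial and decay curves. He should also test neighbouring tissue for lost iron and leftover lipid.

Support for the recovery is limited and comes from aged human tissue. Only the extra scan will tell him whether sheep brain behaves similarly.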